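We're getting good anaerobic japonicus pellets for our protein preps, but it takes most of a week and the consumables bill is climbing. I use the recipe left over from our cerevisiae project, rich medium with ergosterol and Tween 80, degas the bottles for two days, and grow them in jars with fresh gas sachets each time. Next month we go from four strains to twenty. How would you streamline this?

I'd drop the ergosterol and Tween 80. Unlike cerevisiae, japonicus grows anaerobically without added sterol or unsaturated fatty acids. You can probably lose the degassing and sachets too, because a fermenting culture in a nearly full bottle soon displaces the little oxygen present.

- Make one batch of YES with 3% glucose, and grow small starters overnight.
- Fill bottles to about 85% and fit stoppers with water-filled fermentation airlocks. Never seal them tightly, as the CO2 can burst glass.
- If you have nitrogen, sparge for 15 to 20 minutes. Inoculate to an OD600 of about 0.02 to 0.05 and grow at 30 °C, with gentle shaking or stirring to stop settling.
- Harvest at your usual OD, probably the next day. Chill before opening, spin cold and freeze promptly.

First, run one or two strains the old way, unsupplemented in jars, and unsupplemented with airlocks. Compare yield and your protein readout, since removing the supplements changes membrane composition, and keep all twenty strains on one method. Mutants in lipid synthesis may still need supplements.

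If you need strict anoxia from the start, or your protein is oxygen-sensitive, keep the jars but share each among several cultures, or borrow a chamber. Either way, two staggered batches of ten with a common reference strain will make harvesting manageable.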